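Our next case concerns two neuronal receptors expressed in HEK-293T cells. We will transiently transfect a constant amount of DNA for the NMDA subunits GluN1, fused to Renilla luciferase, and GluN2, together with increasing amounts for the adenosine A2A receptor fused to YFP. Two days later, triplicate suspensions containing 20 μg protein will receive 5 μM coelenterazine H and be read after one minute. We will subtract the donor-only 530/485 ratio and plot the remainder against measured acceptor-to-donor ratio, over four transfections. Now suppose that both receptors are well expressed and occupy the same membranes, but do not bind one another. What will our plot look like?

Energy passes from luciferase to YFP only when the two lie within roughly 10 nm. If receptors bind, adding acceptor progressively fills the available donor complexes, so the signal rises steeply and then levels off. If they merely share a membrane, transfer depends on chance encounters, whose frequency grows roughly in proportion to acceptor density.

We might ask whether crowding in overexpressing cells could imitate binding. It can certainly give a signal, and subtracting the donor-only ratio will not remove it. To produce a plateau, however, acceptors would have to be packed so densely that most donors already had one nearby, or donor expression would have to fall substantially along the series. We are holding donor DNA constant and measuring both partners, and ordinary expression levels fall well short of such packing.

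We therefore expect a shallow, approximately straight line rising from near zero, with low net BRET and no plateau. A hyperbolic fit will give no meaningful maximum or half-saturation value. This is the pattern of bystander transfer.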